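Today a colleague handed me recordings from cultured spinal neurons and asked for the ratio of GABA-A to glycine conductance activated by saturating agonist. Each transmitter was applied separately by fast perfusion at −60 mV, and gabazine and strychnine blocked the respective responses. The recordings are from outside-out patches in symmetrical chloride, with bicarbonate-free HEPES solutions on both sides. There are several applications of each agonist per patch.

Before dividing amplitudes, I should ask whether the driving forces match. The worry comes from synaptic currents in whole cells, where GABA-A and glycine responses can reverse 10–15 mV apart and as far as 30 mV below calculated ECl. A routine holding potential can then nearly erase one component. The evidence is mixed, so with that kind of data I would check by measuring both current-voltage curves.

These are excised patches, though. They have no dendrites to escape the clamp, both receptor types face the same chloride solutions, and there is no added bicarbonate to carry current. Both responses should reverse near 0 mV, a full 60 mV from the holding potential. The ordinary amplitude comparison is right.

I'll subtract the baseline, average the repeated applications, and calculate for each patch:

g_GABA/g_gly = peak I_GABA/peak I_gly.

I'll look for rundown between the first and last applications, then summarize across patches. My report will give the agonist concentrations, pulse duration and voltage, and describe the result as the peak conductance ratio in excised membrane.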